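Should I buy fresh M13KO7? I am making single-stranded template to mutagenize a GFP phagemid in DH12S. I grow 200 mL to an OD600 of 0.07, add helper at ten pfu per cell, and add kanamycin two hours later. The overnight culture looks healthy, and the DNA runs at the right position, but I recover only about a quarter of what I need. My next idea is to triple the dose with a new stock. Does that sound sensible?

Blaming the stock would have you buying phage when you are probably short of cells. Ten pfu per cell already reaches nearly all of them. In DH12S, ssDNA recovery follows the number infected when M13KO7 goes in, and at 0.07 you have about a ninth as many as at 0.6. Expect several times less DNA, however dense the flask eventually becomes.

Let your 200 mL reach about 0.6 in selective 2xYT, using a 2 L baffled flask at 37 °C and 225 rpm. The benefit levels off around there. Estimate the cell count as OD600 × 8 × 10⁸ × mL and supply three to five pfu each, or about 3–5 × 10¹¹ altogether. Allow half an hour standing and an hour and a half shaking before adding kanamycin to 75 µg/mL. Shake that same culture overnight, because expanding it can wipe out production.

Not every lab sees this, so keep one flask on your old schedule. Compare SDS and proteinase K digests of the particles from 1 mL of each on 0.7% agarose.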